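Can you treat two samples identically and still be unfair? Take fission yeast lacking Pxl1, which anchors the division ring. Put a fluorescent tag on a wall-making enzyme in both mutant and normal cells, and the mutant partly recovers. The normal cells were fine already, so you underestimate the defect.

Or take fibers assembled from two kinds of peptide, each marked with its own dye. Reverse the colours and you can get a different answer about how well they mix, probably because each peptide responds to the dyes in its own way.

In both cases, the label participates, and unevenly.

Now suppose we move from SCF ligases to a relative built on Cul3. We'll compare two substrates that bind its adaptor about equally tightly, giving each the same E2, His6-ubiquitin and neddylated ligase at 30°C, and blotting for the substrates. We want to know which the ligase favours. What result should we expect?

You may expect a tie. But our substrates, like those yeast strains, share a label that needn't affect them equally. With SCF, His6-ubiquitin can stifle modification of one substrate and leave another alone, for reasons still unknown. With Cul3 that is only a suspicion, and I can't tell you which would suffer. We might see a preference that we ourselves created.

So rank them with untagged ubiquitin, by initial ligase-dependent conversion. To settle the suspicion, run both substrates with both ubiquitins at equal concentrations, holding the E2 constant. If only the laggard speeds up without His6, discard the tagged ranking.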